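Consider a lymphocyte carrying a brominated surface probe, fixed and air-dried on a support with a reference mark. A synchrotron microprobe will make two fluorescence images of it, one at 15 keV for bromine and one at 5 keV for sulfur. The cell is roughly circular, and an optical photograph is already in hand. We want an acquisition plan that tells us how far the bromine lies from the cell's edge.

Each fluorescence image records a cell while also irradiating it. For a thin specimen, dose is proportional to photon fluence × energy × mass energy-absorption coefficient. Going from 15 to 5 keV divides the energy by three but raises the coefficient roughly thirtyfold, so equal fluence delivers about ten times the dose. This may explain why even fixed, dried cells can shrink at 5 keV.

Suppose sulfur is mapped first and records a radius near R, but leaves the cell contracted by a fraction f. Edge-bound bromine then appears at R(1 − f), a false depth of about fR. Aligning the reference mark removes a translation, which leaves this error intact.

It follows that bromine must be recorded first, before that contraction can occur. Record sulfur last, at the shortest adequate dwell, since the outline can deform during its own scan. If it departs from the first scan's zinc edge by over a beam width, use that edge or the photograph.

The size of f is unestablished, and laboratories' findings differ. Estimate yours by photographing the lymphocyte again.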